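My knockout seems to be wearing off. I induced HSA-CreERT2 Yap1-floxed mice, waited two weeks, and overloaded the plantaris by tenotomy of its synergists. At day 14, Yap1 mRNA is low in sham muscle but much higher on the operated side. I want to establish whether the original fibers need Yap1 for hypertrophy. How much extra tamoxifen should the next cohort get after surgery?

Give none. Progenitors, added myonuclei and infiltrating cells can all raise Yap1 without any Cre failure. Dosing during overload appears to delete genes in differentiating satellite cell progeny too, probably before fusion, so a fusion defect could masquerade as a requirement in the original fibers.

Keep five daily doses on days −18 to −14 before surgery, and verify deletion in unoperated muscle. Then quantify Yap1 inside overloaded fibers by in situ hybridization. Estimate the fraction of intact myonuclei as 1 − e × N0/N1, with e the starting deletion efficiency and N0 and N1 the sham and overloaded nuclei per fiber. Score hypertrophy by fiber area, and identify new fibers with embryonic myosin around day 7.

Support for progenitor deletion is thin and labs disagree, so genotype sorted myogenic cells, including differentiating ones, on days 3–7. Tamoxifen-dependent recombination means you need a longer washout.

If fibers grow normally but regain substantial Yap1, the question stays open. A separate, continuously dosed arm would then test fibers and progenitors together, with Pax7-CreERT2 helping to distinguish them.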